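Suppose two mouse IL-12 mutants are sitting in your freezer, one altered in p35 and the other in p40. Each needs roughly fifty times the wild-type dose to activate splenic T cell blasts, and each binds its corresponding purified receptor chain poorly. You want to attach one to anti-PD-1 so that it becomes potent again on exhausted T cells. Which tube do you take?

You cannot tell until you stain cells. Titrate both mutants beside wild type, without anti-PD-1, on cells carrying both receptor chains, and detect a shared tag by flow cytometry. Take the one that has lost cell binding yet signals at high doses. That is more likely the p40 mutant, because p40 appears to provide the initial grip, which an antibody can replace. A p35 mutant that still grips should gain little. Few designs have been examined, so check your choice by dividing an irrelevant-antibody fusion's EC50 by the targeted fusion's on PD-1-positive cells.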